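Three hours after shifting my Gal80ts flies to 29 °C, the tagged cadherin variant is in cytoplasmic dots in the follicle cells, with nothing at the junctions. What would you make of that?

Most likely you're seeing newly made cadherin that hasn't reached the junctions yet. Three hours after the shift the protein is very young, and both the ER pool and the fly Golgi can look like dots that are easily mistaken for endosomes. Timing depends on the driver, tissue and protein, so I'd fix at 3, 5, 8 and 16 hours, comparing egg chambers of the same stage, ideally alongside tagged wild-type cadherin.

These are the possibilities, likeliest first:

1. The protein is in normal transit. The dots should overlap with Calnexin in the ER around the nucleus, Golgi markers such as GM130 or Golgin-245, or Rab11, and junctional signal should follow. Just induce for longer.
2. The variant reaches the surface but is quickly removed, or goes straight to lysosomes. Expect persistent dots with Rab5 or Rab7, especially if you've altered catenin binding. If the tag is extracellular, staining live ovaries on ice without detergent can reveal a surface pool.
3. The variant misfolds and stays in the ER. Calnexin overlap at three hours doesn't establish this, so look for overlap that persists with no junctional signal even overnight. Try lower expression or a different tag position.

Include unshifted siblings and flies without the transgene to confirm that the dots are specific. If the tag is fluorescent, stain with an antibody against it too, because slow maturation hides new protein and mCherry persists in lysosomes. Keep the three-hour point, since it could be a useful view of delivery in progress.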